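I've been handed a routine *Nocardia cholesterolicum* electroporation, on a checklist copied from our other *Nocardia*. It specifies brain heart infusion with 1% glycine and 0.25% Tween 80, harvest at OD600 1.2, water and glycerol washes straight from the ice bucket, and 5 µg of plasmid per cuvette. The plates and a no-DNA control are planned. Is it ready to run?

The species has changed while the handling hasn't, and nothing on the list asks whether the cells stay apart. Conditions harmless to one organism can turn its cousin into lumps, and a treatment probably penetrates lumps less evenly than it does a fine suspension.

The ice bucket is the risk here. Cold washes can clump this species, probably shielding it from plasmid and pulse, so I could wait five days for next to nothing.

It needs an edit first. Room-temperature washes give less clumping and many more transformants, at least in the one strain for which there's evidence. I'll leave the water and 10% glycerol on the bench, harvest the uniced culture at 15 °C, and add a check for persistent clumps after each of the four washes. Only the finished suspension goes on ice, just before I pulse it.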